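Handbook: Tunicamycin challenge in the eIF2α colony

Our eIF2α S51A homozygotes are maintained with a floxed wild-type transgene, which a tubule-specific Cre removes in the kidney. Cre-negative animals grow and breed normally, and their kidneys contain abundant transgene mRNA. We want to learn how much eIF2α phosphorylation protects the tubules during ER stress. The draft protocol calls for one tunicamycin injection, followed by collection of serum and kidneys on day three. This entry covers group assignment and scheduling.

Treat Cre-negative homozygotes as possible partial loss-of-function mutants. They still make S51A protein, and a rescue that supports everyday life can fail lethally under ER stress.

1. Breed homozygous and heterozygous transgene carriers, each with and without Cre. **Use Cre-negative heterozygous littermates as the default control**, because they have an endogenous wild-type allele. Analyze rescued homozygotes separately. This choice matters more than any other.

2. Blot kidney for total eIF2α, because a large mRNA excess may add little protein. Calculate the fold change R over mice without the transgene, and estimate the wild-type share in homozygotes as (R − 1)/R. An R of 1.4 would give about 29%, against a heterozygote's nominal 50%.

3. Compare stress-induced eIF2α phosphorylation and CHOP induction across genotypes. The estimate assumes that mutant protein abundance is unchanged, so it is only a warning sign.

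4. Pilot the intended dose in all four groups for the full three days, with frequent checks and humane endpoints, because partial rescue may merely delay injury. Follow blood urea, creatinine, TUNEL staining and cleaved caspase-3. Include serum ALT and AST, since the liver also depends on the transgene.

5. Schedule collection before the most sensitive group deteriorates. At 1 mg/kg, start with 24 hours or earlier, since there may be no homozygotes left on day three. If you need later samples, pilot a lower dose.

6. Accept rescued homozygotes as controls only if their signaling, injury and survival match those of heterozygotes. Otherwise, comparing homozygotes with and without Cre sets two impaired groups against each other and understates the protection.

The evidence for this failure is narrow and concerns the liver. A shortage of wild-type protein is the likely but unproven cause, and no protective threshold is known, so let the pilot decide for our colony.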